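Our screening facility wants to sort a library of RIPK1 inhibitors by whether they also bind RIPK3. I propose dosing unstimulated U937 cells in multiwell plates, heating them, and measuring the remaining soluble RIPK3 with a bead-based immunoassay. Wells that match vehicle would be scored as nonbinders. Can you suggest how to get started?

The natural move is to screen immediately, but on western blots of unstimulated U937 cells, the RIPK3 binder GSK′872 shows no detectable thermal shift. Should beads share that blind spot, you would clear real binders.

First run full melting curves for both kinases in triplicate, after an hour with vehicle, the RIPK1 inhibitor GSK′481 or 20 µM GSK′872. If neither shifts, troubleshoot. Screen in cells only if RIPK3 shifts reproducibly. Either way, assign nonbinders using dye-based melting of purified RIPK3 kinase domain plus a kinase activity assay, both controlled with GSK′872.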